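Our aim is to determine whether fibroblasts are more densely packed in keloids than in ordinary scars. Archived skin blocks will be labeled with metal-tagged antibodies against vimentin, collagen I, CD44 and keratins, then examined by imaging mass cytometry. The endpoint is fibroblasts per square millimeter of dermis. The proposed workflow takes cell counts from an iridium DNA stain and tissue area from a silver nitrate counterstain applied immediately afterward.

Leave silver off these sections and measure tissue area from the antibody channels. Following iridium with silver nitrate, even at 10 µM, can deposit flakes bearing both metals. These could be counted as nuclei and distort the area mask, compromising both parts of the density estimate. Deleting the silver image would not repair the counts.

For each structural marker that stains well, map its 0.5th percentile to zero and its 99.5th to one, clipping values outside that range. Average these images, delineate the dermis, and divide the fibroblast count by its area.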